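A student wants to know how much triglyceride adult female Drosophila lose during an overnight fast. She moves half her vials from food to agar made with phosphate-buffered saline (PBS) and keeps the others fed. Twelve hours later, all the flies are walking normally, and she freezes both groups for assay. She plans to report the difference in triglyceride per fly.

**1. How does the difference arise?**

Fasting flies draw on stored fat while fed flies replenish theirs.

**2. When does PBS agar mislead?**

It misleads when time to death is read as how long reserves can last. Flies can die on it sooner than their stores require, so that question calls for agar containing the holidic diet's salts, trace metals and buffer.

**3. Should she change her plan?**

No. Every fly was alive at twelve hours, and she measures fat directly. She should report the difference, with its uncertainty, as planned.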